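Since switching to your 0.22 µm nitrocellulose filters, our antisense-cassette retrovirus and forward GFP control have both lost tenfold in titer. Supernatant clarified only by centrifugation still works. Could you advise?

The filters are almost certainly removing your virus. Nitrocellulose binds proteins and viral particles strongly, and 0.22 µm pores add to the loss by trapping aggregates. Since both vectors dropped equally and centrifuged supernatant works, your constructs and packaging need no changes.

For your next harvest, we suggest the following:

1. Spin the supernatant at about 500 × g for 5 minutes so that debris won't clog the membrane.

2. Use a 0.45 µm low-protein-binding filter made of polyethersulfone (PES) or surfactant-free cellulose acetate. Avoid mixed cellulose ester, which contains nitrocellulose.

3. Prewet it with a few milliliters of serum-containing medium, then filter gently, changing filters if resistance builds.

To confirm the fix, split one GFP harvest and titer it after centrifugation alone, after the current filter and after the replacement. The replacement should come close to the unfiltered sample. If your protocol requires 0.22 µm filtration, choose PES and allow for some loss.

In the meantime, you can spin twice and leave a little liquid above the pellet each time, though stray producer cells can still carry over into your target cultures. Stocks already passed through nitrocellulose should be retitered before use.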